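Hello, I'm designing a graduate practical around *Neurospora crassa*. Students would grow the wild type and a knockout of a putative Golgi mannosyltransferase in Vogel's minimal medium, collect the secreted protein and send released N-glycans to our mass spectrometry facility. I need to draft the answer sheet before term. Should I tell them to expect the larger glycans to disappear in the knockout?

They may disappear, but the spectra could also match even if the enzyme does build such glycans. That happens with Och1 in *Aspergillus fumigatus* AfS35, whose extra glycans show in Sabouraud broth and are missing from parent and mutant alike in minimal medium. For *Neurospora* this is only a risk, so run a pilot.

Most importantly, grow both strains side by side in Vogel's and a rich broth such as Sabouraud, at your normal temperature. Submit glycans from matched amounts of secreted protein, plus uninoculated samples of each medium. Look for wild-type signals absent from knockout and blank, and confirm that putting the gene back recovers them.

A difference confined to rich broth means Vogel's is hiding it. A match in both settles nothing, so examine a strain expressing the gene from a strong constitutive promoter. New signals would demonstrate activity at that expression level only. If none appear, try further media.

Write the answer sheet from the pilot, using Vogel's if it separates the strains and otherwise a medium that does.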